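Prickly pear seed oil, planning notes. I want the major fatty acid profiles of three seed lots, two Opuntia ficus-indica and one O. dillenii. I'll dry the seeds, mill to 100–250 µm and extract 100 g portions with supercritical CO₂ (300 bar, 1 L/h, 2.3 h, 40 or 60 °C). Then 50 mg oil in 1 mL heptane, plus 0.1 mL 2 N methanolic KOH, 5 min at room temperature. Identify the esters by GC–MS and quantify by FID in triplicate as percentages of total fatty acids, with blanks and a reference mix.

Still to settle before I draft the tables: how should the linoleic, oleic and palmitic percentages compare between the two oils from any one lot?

Seed oil consists mostly of mixed triacylglycerols, which methanolic KOH converts to the esters being measured. At 300 bar, warming from 40 to 60 °C lowers CO₂ density and raises solute volatility, so yield may change. Could it also select for particular fatty acids? That would require appreciable separation of triacylglycerols, but these all carry mainly C16 and C18 chains and have similar solubilities. Pooling each whole extraction further averages out slight early selectivity.

The two oils from each lot should therefore match closely, roughly within one or two percentage points, with linoleic dominant and oleic and palmitic well behind. Draft the tables by lot, with temperatures side by side.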